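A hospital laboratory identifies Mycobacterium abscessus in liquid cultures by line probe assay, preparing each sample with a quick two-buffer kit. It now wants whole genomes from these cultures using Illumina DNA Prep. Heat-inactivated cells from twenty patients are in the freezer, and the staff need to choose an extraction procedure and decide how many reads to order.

A hasty assessment would reject the existing kit, GenoLyse, because alkali separates DNA strands and tagmentation needs them paired. Yet with tuberculosis cultures, purified GenoLyse extracts can sequence about as well as those from a day-long CTAB extraction. That evidence is limited and concerns another species, so pilot a few cultures, including sparse ones.

Wash the cells in saline and treat them with DNase. Follow the kit, extending the 95°C incubation to ten minutes, then spin at 21,000 × g for ten minutes. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C, spin for ten minutes at 4°C. Wash with 70% ethanol, dry, dissolve in 20 µL of water and clean with an equal volume of AMPure XP beads.

Screen by amplifying a mycobacterial target of about 600 bp, since high yield does not prove usability. Then compare library concentration, fragment size, mapping and depth with matched CTAB extracts. Mean depth cannot exceed reads × read length × mapped fraction ÷ genome size, so order with a margin.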